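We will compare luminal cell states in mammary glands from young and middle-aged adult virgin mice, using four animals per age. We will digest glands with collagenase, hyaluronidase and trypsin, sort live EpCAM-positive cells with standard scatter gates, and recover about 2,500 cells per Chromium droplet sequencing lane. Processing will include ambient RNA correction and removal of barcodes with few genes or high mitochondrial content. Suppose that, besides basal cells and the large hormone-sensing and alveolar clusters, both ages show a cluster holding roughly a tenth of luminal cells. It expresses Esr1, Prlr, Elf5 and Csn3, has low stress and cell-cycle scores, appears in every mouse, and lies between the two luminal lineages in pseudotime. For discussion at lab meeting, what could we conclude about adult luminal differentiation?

Esr1 and Prlr mark hormone-sensing cells, while Elf5 and Csn3 mark the alveolar lineage, so a cluster expressing all four suggests a transitional or bipotent state. But do I know that each barcode represents one cell?

Could free RNA supply the second program? Abundant casein transcripts do leak, but they would spread across droplets generally, and correction is included, so that poorly explains a distinct cluster. Digestion damage also seems unlikely given the low stress scores and mitochondrial filtering.

What about two cells entering a droplet by chance? Recovering 2,500 cells gives roughly two percent doublets. Even with equally abundant luminal lineages, only half of those would contain one of each. That makes about one percent, far short of a tenth.

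However, that calculation assumes the cells arrive independently. Would they? Hormone-sensing and alveolar cells are direct neighbors, joined by tight junctions and desmosomes. Pairs that survive digestion enter droplets together however lightly the lane is loaded. Trypsin and scatter gating reduce their number, but compact pairs can pass, and filters for low gene counts will keep them. Such pairs would express both programs, show little stress or cycling, and recur in every mouse at both ages. Their summed profiles would also fall between the parent clusters, where pseudotime would place them. None of the observations separates attached pairs from true intermediates.

At lab meeting, I would present a reproducible mixed-expression cluster that does not yet establish a differentiation route. I am sure of the ambiguity, though real hybrid cells remain possible. I would first compare it with simulated doublets, looking for elevated RNA counts and an absence of genes of its own. The deciding test is then in situ detection of Esr1 or Prlr with Elf5 or Csn3 in intact tissue, with membranes and nuclei outlined. Both programs inside single cells, at something near the expected frequency, would support a real state, although its fate would remain unknown.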